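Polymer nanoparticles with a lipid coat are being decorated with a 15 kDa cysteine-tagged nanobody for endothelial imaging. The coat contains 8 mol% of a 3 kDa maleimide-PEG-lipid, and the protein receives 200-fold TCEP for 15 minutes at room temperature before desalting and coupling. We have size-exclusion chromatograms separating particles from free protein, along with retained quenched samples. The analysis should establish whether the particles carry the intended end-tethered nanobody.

Normally, loss of the free protein peak would establish success, but it cannot distinguish one anchor from three. This reduction can apparently open the buried disulfide, exposing extra thiols. We will therefore run SDS-PAGE and estimate anchors as (band mass − 15) / 3. If products approach 24 kDa, we will reduce for 5 minutes, or 15 on ice, and replace half the maleimide-lipid with methoxy-PEG-lipid. Because those settings come from one nanobody on liposomes, we will verify that an 18 kDa band dominates and little protein remains free.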